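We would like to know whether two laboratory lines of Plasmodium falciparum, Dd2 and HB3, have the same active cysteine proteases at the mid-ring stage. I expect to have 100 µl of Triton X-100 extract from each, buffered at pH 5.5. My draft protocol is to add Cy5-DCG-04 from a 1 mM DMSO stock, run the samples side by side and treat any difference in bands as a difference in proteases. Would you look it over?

Your draft could report differences that have nothing to do with proteases. Standard Cy5-DCG-04, an ethyl ester, labels a number of proteins in this kind of extract, and just a few are active cysteine proteases. The rest still label when the inhibitor ALLN is present.

The main change is to pretreat the probe with base, which makes it visibly more selective, probably by hydrolysing the ester to the free acid.

1. Mix 2 µl of stock with 16 µl of water and 2 µl of 100 mM NaOH. Leave this solution, now 10 mM NaOH and 10% DMSO, for 1 h.
2. Divide each extract into two 50 µl portions. Give one 10 µM ALLN and the other vehicle for 30 min.
3. Add 0.5 µl of treated probe to each, for about 1 µM, and leave them for 1 h at room temperature.
4. Load equal protein on a single SDS-PAGE gel and scan for Cy5.

Some background may survive the treatment, so compare Dd2 with HB3 using only the bands that disappear with ALLN.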